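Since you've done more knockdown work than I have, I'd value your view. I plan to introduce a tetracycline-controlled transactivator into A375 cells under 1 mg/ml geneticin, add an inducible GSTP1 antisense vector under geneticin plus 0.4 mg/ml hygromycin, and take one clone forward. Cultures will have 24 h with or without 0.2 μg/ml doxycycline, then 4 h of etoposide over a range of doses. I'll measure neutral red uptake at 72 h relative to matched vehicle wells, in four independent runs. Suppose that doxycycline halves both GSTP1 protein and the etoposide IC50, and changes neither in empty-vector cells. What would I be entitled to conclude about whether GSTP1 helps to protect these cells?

Let's picture the cell's history. It has survived two transfections, two antibiotics and cloning, so its efflux pumps or detoxifying enzymes may differ from those of parental A375. Could that produce our result? We split the same clone into both arms, so each carries the same history. To mislead us, that history would have to make doxycycline sensitise this clone independently of GSTP1, which is unlikely. It mainly limits how far we generalise.

Next the cell spends 24 hours in 0.2 μg/ml doxycycline. That is a low inducing dose, below those that usually cause substantial mitochondrial stress, and the unchanged empty-vector cells argue directly against doxycycline itself halving the IC50. Meanwhile, antisense accumulates and GSTP1 falls by half.

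Then etoposide arrives for four hours. Even if doxycycline is withdrawn now, the antisense must decay and new protein must accumulate, so the cell takes its damage while GSTP1 is still low. Later recovery would tend to shrink the difference. By 72 hours, neutral red reflects how many cells have survived and grown, and the matched vehicle wells account for any growth effect of induction alone.

We are entitled to conclude that GSTP1 helps to protect this A375 clone against etoposide, with a roughly 50% reduction making it about twice as sensitive in this assay. We haven't shown how it protects, so we shouldn't claim direct drug conjugation. A second clone or an independent knockdown would broaden the finding and confirm antisense specificity, but the conclusion is well supported as it stands.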